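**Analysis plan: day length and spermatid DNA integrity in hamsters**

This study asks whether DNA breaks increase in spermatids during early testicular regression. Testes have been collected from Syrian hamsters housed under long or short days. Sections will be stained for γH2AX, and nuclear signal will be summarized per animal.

Whole-nucleus scores could include antibody bound to the neighboring acrosome, which no-primary and sex-body controls would miss. This possibility is unconfirmed even in mice, where round-spermatid observations vary between laboratories. We will therefore co-stain normal hamster testis with peanut agglutinin and assess each stage in single confocal planes.

Stages showing overlap will be scored within DAPI after subtracting the acrosome, expanded by measured blur. All others will remain unmasked. Elongating spermatids will be compared step for step, because their chromatin remodeling also produces genuine γH2AX.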